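A fly geneticist would naturally assume that when two products controlled by the regulator Yorkie both diminish, Yorkie has been turned down. With growth signalling in overdrive, though, they diminish while its transcriptional activity appears intact. Possibly a programme promoting cell death removes them by another route.

A pharmacologist likewise expects more of an introduced protein after inhibiting its destruction. Prolonged, strong inhibition can yield less, because the messenger RNA declines too, and nobody knows why. The mechanisms differ, but in each case the intervention reaches the evidence by a path that bypasses the question.

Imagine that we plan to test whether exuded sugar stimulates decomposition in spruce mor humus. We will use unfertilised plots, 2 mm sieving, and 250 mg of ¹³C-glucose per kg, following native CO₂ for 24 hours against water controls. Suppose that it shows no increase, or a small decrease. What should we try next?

Before adding more sugar or abandoning the hypothesis, look for that other path. Native CO₂ is our equivalent of the fly products and the protein level. It depends on breakdown, but also on what microbes choose to respire. Offered glucose, they probably burn less native material even while taking it apart for nitrogen. A real stimulation could then be written off, and a larger dose read by gas alone might not reveal it.

The next experiment needs a second flux, because glucose can suppress native respiration while raising gross nitrogen mineralisation severalfold. Repeat with doses spanning roughly 20 to 1,300 mg per kg, and run ¹⁵N pool dilution in parallel. Mix 3 mg N per kg of labelled ammonium into moisture-matched jars, and extract with 1 M KCl at 0, 4 and 24 hours. If neither flux rises, you have no evidence of stimulation. If only nitrogen rises, report decoupling, which suggests, without establishing, that breakdown accelerated.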